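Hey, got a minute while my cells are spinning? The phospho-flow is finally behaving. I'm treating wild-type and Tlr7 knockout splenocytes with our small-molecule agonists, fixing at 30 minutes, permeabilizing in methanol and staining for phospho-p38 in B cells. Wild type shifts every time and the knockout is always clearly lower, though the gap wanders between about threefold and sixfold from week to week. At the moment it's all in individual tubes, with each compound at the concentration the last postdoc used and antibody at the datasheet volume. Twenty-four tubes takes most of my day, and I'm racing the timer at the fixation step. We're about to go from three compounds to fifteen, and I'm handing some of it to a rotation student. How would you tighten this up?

I'd move it into 96-well plates and fix with a multichannel, which solves both the long day and the timer. The wandering gap wouldn't worry me much, since ratios swing when the denominator is near background.

Put about a million cells in 100 µL per well of a polypropylene deep-well plate and rest them for an hour at 37°C. Add 100 µL of warm 2x compound from a master plate, one column every 15 seconds. At 30 minutes, add 200 µL of 4% formaldehyde in the same order and rhythm. Fix for 10 minutes, spin, resuspend thoroughly in the residual liquid, and add ice-cold methanol to about 90% for 30 minutes. Wash twice before staining. You can also hold the sealed plate in methanol at minus 80°C and stain another day, once you've checked that your B cell marker holds up.

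Before scaling up, titrate the phospho-p38 antibody in twofold steps from the datasheet volume, staining in 50 µL, and pick the best separation between stimulated and unstimulated cells. You can often use much less. Then buy enough of one lot for the series.

I'd replace the inherited concentrations with dose responses, since one dose can't rank potency. Start with six fivefold dilutions from 10 µM in wild type at matched DMSO, and run the knockout at the top two doses. That's 120 wells plus controls, so two plates. If a compound activates the knockout, retest at the lowest doses that clearly activate wild type before calling it TLR7 independent, since excess compound may reach p38 by another route. Give each plate vehicle and R848 for both genotypes, plus CpG to show the knockout cells can respond. Subtract each genotype's vehicle median fluorescence, express results as a percentage of the wild-type R848 response, and repeat across three mice. Fluorescent barcoding is worth adding only if antibody cost or cytometer time is still limiting.

Have the student run your original three compounds alongside you first, with a printed plate map and saved cytometer settings. If their plate matches your tubes, you've validated the format and the handover together.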